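In some fitted molecular energy models, a free atom comes out as stable as one bound in a molecule, because single-atom energies were pinned to the training average. The fitted interactions distort to compensate. Routine errors look fine, yet unsampled barriers can become dips, probably because the model lacks a deep binding well.

A polymer film flattening on a nonstick coating moves faster because it slides. Fit its shape assuming no sliding, and the extra speed is attributed to a viscosity that can be severalfold too low. Both fits look good because their free terms conceal a bad assumption.

Users of our scanner face a related decision.

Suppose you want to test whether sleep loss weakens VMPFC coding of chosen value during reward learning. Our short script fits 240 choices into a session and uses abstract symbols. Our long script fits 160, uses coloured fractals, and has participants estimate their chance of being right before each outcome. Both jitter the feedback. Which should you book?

The short script forces you to assume that confidence contributes nothing, much as the film analyst assumes no sliding. Since confidence accompanies both high value and VMPFC activity, the value coefficient can swell, and altered confidence could pass for altered valuation.

Book the long script. Atoms and films can be calibrated separately, but confidence changes with each choice and must be rated every time. Z-score the ratings and chosen value within participant and run, and enter both in one GLM with serial orthogonalisation disabled. Compare the coefficients, then test which changes with sleep loss.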